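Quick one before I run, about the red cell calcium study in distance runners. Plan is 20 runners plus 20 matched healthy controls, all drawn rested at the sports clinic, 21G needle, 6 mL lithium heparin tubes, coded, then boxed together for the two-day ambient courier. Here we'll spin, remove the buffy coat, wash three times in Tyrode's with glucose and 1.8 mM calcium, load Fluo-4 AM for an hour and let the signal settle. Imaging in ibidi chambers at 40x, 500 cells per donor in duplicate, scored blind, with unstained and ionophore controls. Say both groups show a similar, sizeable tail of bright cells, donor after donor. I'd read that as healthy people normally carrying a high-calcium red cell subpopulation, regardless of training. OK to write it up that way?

The step I keep returning to is the two-day journey. Fluo-4 imaging reflects circulating calcium levels only if the cells arrive much as they left the vein. Red cells keep calcium low with an ATP-driven pump and depend entirely on glycolysis to fuel it. Unlike blood bank preservatives, lithium heparin supplies no glucose, and it leaves plasma calcium unchelated. At a rough consumption rate of 0.3 mM per hour, the tube's glucose could be gone within the first day, leaving the cells short of fuel in millimolar calcium.

Older or more fragile cells would probably lose control first, producing just the bright tail you describe, though some labs find a calcium rise after ambient holding in heparin and others do not. Washing in Tyrode's with glucose may rescue some, but you cannot assume it reverses the dehydration, membrane damage and loss of adenine nucleotides. Because both groups travel together, similar tails in donor after donor are exactly what a shipping artefact would produce. That damage could also obscure a real training difference.

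The other candidates concern me less. A 21G needle should cause little shear damage, and rested sampling limits acute exercise effects. Removing the buffy coat and imaging individual cells should exclude most leukocytes and platelets. Haemoglobin attenuates fluorescence, but Fluo-4 remains suitable for red cells. Your unstained and ionophore controls address autofluorescence and dye responsiveness, although neither tells you whether calcium rose before or after the draw. Healthy blood may well contain some high-calcium cells, but these samples cannot establish how many.

I would not write it up that way yet, as I am fairly sure that transport poses a serious risk of creating or enlarging the tail. Make one change: image blood within a few hours of collection, bringing donors to your lab if necessary, and begin with several from each group whose samples you split between immediate imaging and two days of ambient holding. If the tail is already sizeable in fresh cells, your reading gains real support. If it emerges with holding, it reflects storage.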